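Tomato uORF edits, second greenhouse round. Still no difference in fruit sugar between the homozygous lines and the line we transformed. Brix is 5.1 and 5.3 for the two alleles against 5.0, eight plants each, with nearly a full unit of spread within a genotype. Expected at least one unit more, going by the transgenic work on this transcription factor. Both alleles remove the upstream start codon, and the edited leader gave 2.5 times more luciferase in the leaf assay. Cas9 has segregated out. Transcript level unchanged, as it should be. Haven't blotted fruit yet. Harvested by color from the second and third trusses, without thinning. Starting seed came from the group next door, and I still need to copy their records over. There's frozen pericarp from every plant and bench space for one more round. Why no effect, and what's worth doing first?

My best bet is that the edit raises protein too little in fruit. The transgenic work is a poor benchmark if it used a strong promoter, while I'm relying on native transcription, and 2.5-fold in leaf may not carry over. These numbers argue against a full Brix unit, but leave room for about 0.3.

The possibilities, likeliest first, are these:

- The boost is too small or mistimed. Native transcript may be scarce during ripening, or remaining uORFs may still repress. I'd check that I hit the conserved uORF and left no in-frame start, and delete its coding region if repression persists.
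- Fruit load, ripeness and watering are hiding a small gain, which tighter growing conditions would reveal.
- The starting line isn't what I assume. A different cultivar, or an existing transgene or edit, could blunt the response and mean crossing into another background.

I'll get next door's records today, then blot the frozen pericarp from at least four plants per genotype. Transiently expressed protein makes a good positive control, and a faint band may call for nuclear extracts. Alongside, I'll run qPCR on targets reported in the transgenic work and assay glucose, fructose and sucrose, since Brix also counts acids.

If protein and targets are flat, the edit does little at this stage, so I should test younger fruit before abandoning it. If both are up, the edit works, and dose or sugar supply is limiting. More protein with flat targets suggests too small a rise or a missing partner.

I'll use the last round for Brix only if something has moved. That means 20 to 25 randomized plants per genotype, ideally with wild-type segregants as controls, even watering and four or five fruit per truss. I'll tag fruit at breaker, harvest ten days later, record weights and average by plant. Otherwise, the space goes to a green-to-ripe time course, with a fruit-specific promoter driving the uORF-free coding sequence as my fallback.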